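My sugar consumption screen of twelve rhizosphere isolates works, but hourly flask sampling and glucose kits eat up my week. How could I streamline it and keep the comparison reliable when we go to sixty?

Move to 96-well plates, let a plate reader follow growth, and measure both glucose and gluconate at only four or five informative times. Rhizosphere Pseudomonas, Burkholderia and relatives can oxidise much of their glucose to gluconate, which stays in the medium until later, so glucose kits alone can overstate consumption and misrank isolates.

Sixty isolates fit in the inner wells of one plate, but two plates leave room for controls.

- Record growth curves first in 150 to 200 µL of defined medium, shaking and reading every 15 minutes. Use these to group isolates into fast and slow sampling schedules.
- Grow the sampling cultures in square deep-well plates with 0.5 to 0.75 mL per well, breathable seals and about 300 rpm. Start washed precultures at an OD600 of 0.05.
- Take 20 to 30 µL with a multichannel pipette, dilute and read OD, then spin and freeze the supernatants. Assay them together using bulk glucose reagent and an enzymatic gluconate kit, with standards on every plate.
- Run three replicates on separate days with shuffled positions. Include two reference isolates and uninoculated medium on each plate to reveal drift and evaporation.

Calculate consumption from the fall in glucose plus gluconate, in mM. Drop the gluconate assay only for isolates where it stays negligible throughout growth, since even those with no annotated glucose dehydrogenase may produce it.

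Compare consumption rates per unit biomass during exponential growth, so that long lags do not masquerade as slow uptake. Before scaling up, check that your original twelve rank by glucose loss as they did in flasks. If they differ, reduce the fill volume to improve aeration, and keep badly clumping isolates in flasks.

Confirm your best candidates by HPLC, adding any 2-ketogluconate to the sum, because both kits miss it.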